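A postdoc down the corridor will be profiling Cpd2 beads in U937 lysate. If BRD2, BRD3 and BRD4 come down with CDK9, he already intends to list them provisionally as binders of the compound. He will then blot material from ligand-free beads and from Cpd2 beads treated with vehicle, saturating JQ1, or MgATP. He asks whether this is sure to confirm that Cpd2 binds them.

No, although it is the right experiment. Assorted kinase-inhibitor beads collect these BET proteins together, and LY294002 demonstrably binds a BRD4 bromodomain. Enrichment by Cpd2 is less secure, and other complexes or chromatin could be delivering them.

If they exceed background, depart with JQ1 while CDK9 remains, and remain when MgATP clears CDK9, he has support for direct binding. If BRD4 withstands JQ1 and departs with CDK9 under a selective CDK9 inhibitor, he should call it a passenger. He should run the blots as designed and keep the description "putative direct binders" until he reads them.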